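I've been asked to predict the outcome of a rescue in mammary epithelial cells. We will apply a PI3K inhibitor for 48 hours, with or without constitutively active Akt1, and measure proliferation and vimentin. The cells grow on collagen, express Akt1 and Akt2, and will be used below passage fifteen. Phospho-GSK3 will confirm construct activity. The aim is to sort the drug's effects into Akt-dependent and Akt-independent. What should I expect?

I notice that the block is wider than the repair. Whenever a set of related proteins is switched off and just one is switched back on, the readouts that recover are those that this member can support. The others may belong to a sibling, or to something outside the set, and the rescue gives the same answer either way.

The drug will quiet both Akts, and we supply only Akt1. So I wouldn't be surprised to see proliferation recover while a change in vimentin persists. That is only a suspicion, since I don't know the assignments in this line and an overexpressed kinase may cover for its relative. But any such error would shrink Akt's apparent role. Phospho-GSK3 won't warn me, because either isoform can produce it.

If the rescue is partial, my leading hypothesis will be that the isoforms have different jobs. I'll knock down each separately, blot to confirm that the other is spared, and measure both outputs together, adding a double knockdown if neither matters alone. I'll test the shared regulator by depleting PI3K, which should mimic the drug, and also try two distinct pan-Akt inhibitors. If these all reproduce the vimentin change and it follows Akt2, I'll attempt an active Akt2 rescue before classifying it.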